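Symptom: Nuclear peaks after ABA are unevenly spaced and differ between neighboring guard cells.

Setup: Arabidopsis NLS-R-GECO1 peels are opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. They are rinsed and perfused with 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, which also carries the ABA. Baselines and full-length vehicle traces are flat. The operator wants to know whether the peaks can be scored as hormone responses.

Diagnosis: These are ordinary ABA responses, which are irregular by nature. Similar peaks can mislead when nuclei are imaged in complete opening buffer, because its 20 µM CaCl₂ is sufficient to cause activity without hormone. In this setup, however, calcium was supplied only during opening. Neither the baseline solution nor the ABA solution contains any added calcium, and the flat vehicle traces show that carryover and solution switching are not producing peaks.

Action: Keep the protocol and score the existing recordings in the normal way.

1. Take each nucleus's mean fluorescence before treatment as F₀, and convert its trace to y = (F − F₀)/F₀.
2. Mark a peak wherever y climbs and drops by 0.5 or more, after making sure that this cutoff clears the noise.
3. Add up (y₁ + y₂)(t₂ − t₁)/2 across successive frames, and report this area alongside the count, since it accommodates uneven peaks.
4. Present the vehicle values beside the ABA values. Do not discard a cell because its timing differs from its neighbor's.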